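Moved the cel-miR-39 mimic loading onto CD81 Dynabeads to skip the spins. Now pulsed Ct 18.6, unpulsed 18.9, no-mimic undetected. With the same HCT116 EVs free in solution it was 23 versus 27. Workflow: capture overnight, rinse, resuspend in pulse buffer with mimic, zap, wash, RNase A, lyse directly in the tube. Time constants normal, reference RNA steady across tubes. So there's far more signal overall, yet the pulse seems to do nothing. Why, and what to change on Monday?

Most likely, mimic is sticking to the beads or tube, escaping RNase and entering your lysate. That background would swamp loading at your old Ct of 23.

On Monday, run EV-free beads with mimic, pulsed and unpulsed. A Ct near 19 or lower supports sticking, though bare beads overestimate it. Alongside, test these changes:

- Before adding mimic, block the EV-beads for 5 minutes with 25 µg/mL poly(A) RNA in pulse buffer, and leave it in. Unpulsed Ct should rise. If your RT uses poly(A) tailing, check compatibility or try 0.1% RNase-free BSA and 0.1 mg/mL tRNA, then rinse.
- Keep RNase A in low salt, where it digests duplexes better. Extra enzyme or washes help little.
- Change tubes before lysis to leave wall-bound mimic behind.

Once background falls, compare 1 and 3 kV/cm, which may load more, checking buffer alone for arcing.

If EV-free beads are clean, suspect mimic on EV surfaces and try Benzonase with 2 mM magnesium. If background persists, pulse and digest in suspension without carrier, then capture, which still avoids spins.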